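A glance at a flow chamber can suggest that a bacterial mutant still makes some biofilm when it barely attaches at all. Gentle flow leaves settled cells lying on the glass, where they stain like attached ones until a stronger flush removes them.

Likewise, two membrane simulations can show calcium at similar depths while differing greatly in binding, because free ions mingle with bound ones. Only counting direct contacts separates them. In each case, counting bystanders hides a real difference.

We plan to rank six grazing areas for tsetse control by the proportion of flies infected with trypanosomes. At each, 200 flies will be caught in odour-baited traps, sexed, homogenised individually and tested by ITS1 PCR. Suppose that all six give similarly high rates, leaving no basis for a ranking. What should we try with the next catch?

A homogenate merges what is established with what is merely present. Parasites in a recent meal are our settled cells or free ions: they raise the count and may mask differences between areas. We cannot flush a preserved fly, but we can leave out its abdomen, where meal-derived trypanosome DNA reportedly lasts up to eight days. Heads appear to clear within 24 hours, although the evidence is preliminary.

1. Collect into 95% ethanol.
2. Remove the head with its proboscis, using a fresh blade. Store the body.
3. Freeze the head in liquid nitrogen, crush, column-purify and elute in about 60 µL.
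4. Screen for T. vivax, T. congolense and T. brucei, which heads yield surprisingly often. The same extract serves for Sodalis.
5. Compare areas by head positivity, as a proxy for infection.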